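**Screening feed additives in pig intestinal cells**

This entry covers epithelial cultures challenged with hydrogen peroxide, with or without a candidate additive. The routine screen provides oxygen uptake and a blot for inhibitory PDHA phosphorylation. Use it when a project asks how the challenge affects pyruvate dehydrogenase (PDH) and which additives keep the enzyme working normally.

Rank additives by directly measured PDH activity.

1. Isolate mitochondria with phosphatase inhibitors and without reductants, to preserve both phosphorylation and oxidation.
2. Compare activity per unit protein with unchallenged cultures. Expect peroxide to lower it, because reversible oxidation of three cysteines on the DLAT subunit can overrule falling PDHA phosphorylation.
3. Never score fainter bands or faster oxygen uptake as activation here. Glutamine can fuel the extra respiration.
4. Confirm the decrease with peroxide alone before ranking, since reports conflict and pig cells may differ from human lines.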